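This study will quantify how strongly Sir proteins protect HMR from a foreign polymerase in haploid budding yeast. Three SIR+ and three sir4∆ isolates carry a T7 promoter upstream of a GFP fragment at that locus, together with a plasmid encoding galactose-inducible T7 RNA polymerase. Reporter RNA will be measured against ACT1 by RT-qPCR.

The primary outcome will be repression two hours after induction, calculated as (reporter/ACT1 in sir4∆) ÷ (reporter/ACT1 in SIR+). Isolates will be kept off galactose, grown in 2% raffinose to OD600 0.7, and then given 2% galactose. Samples will be collected at 0, 0.5, 1, 2, 4 and 8 hours. A pilot must confirm strong sir4∆ signal and near-baseline SIR+ signal at the primary time. Cultures maintained in galactose are excluded from this estimate, because silent chromatin leaks during extended polymerase exposure and protection could be understated many tens of times over.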